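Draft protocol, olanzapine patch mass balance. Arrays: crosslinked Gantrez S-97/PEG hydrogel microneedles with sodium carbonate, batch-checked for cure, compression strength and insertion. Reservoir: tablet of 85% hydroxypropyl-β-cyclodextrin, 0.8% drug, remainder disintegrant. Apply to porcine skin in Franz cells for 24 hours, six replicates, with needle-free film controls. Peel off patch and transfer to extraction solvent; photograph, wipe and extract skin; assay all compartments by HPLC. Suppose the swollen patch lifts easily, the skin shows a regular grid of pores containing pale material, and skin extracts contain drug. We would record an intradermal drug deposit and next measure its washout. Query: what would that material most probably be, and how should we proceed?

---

The pale material could be precipitated olanzapine, tablet residue, disturbed tissue or pieces of the needles. Olanzapine is poorly soluble and could precipitate as its cyclodextrin complex dissociates, but it makes up only 0.8% of the tablet, so it is a weak candidate for visibly filling a whole grid. The cyclodextrin is abundant but very soluble, and an insoluble disintegrant should not cross an intact hydrogel. Compressed tissue can look pale, although it would not form distinct plugs.

That leaves the needles. Crosslinked Gantrez arrays are expected to swell and come out whole, and the cure check makes simple dissolution unlikely. However, compression and insertion tests describe dry needles. After 24 hours, a gel containing sodium carbonate will be highly swollen and much weaker, and this one will also have taken up concentrated cyclodextrin, which could alter its swelling and cohesion. A baseplate expanding sideways while the tips remain anchored could tear them off. Easy lifting would fit that outcome just as well as clean withdrawal.

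Nothing planned would distinguish the two. The film controls have no needles to lose, and the patch goes into solvent unexamined. Drug held in retained gel would be extracted with the skin, so the mass balance could close perfectly. The subsequent washout would then partly measure release from implanted polymer.

The most probable identity is therefore detached hydrogel needle tips carrying drug and cyclodextrin. Confidence in that reading is moderate, and lower for cyclodextrin being the cause. The washout study should wait for two checks. Examine each peeled array under a microscope for missing tips before extraction, and section a spare, unwiped skin site to see whether the pores hold coherent plugs that swell in water without dissolving. An intradermal drug deposit should be recorded only if the needles are whole and the pores are free of gel.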